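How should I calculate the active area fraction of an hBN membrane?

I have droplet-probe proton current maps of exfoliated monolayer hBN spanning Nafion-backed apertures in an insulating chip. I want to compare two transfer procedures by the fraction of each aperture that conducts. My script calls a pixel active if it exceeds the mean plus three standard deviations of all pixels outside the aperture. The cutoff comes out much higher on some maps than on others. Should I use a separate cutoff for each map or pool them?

Fix which pixels define the cutoff before choosing. The area outside an aperture is not necessarily blank. Where a wrinkle runs to an aperture, protons can pass through the hBN and continue beneath the fold to the Nafion, probably in trapped water. A few such pixels can greatly raise the standard deviation. The procedure that leaves more connected wrinkles could then appear to give less active membrane.

Image the coated samples by AFM in height and adhesion, extending to the apertures beyond each current map. Align the images and label five classes: flat support, supported wrinkles, rims, wrinkles over apertures and featureless areas over apertures. Plot a histogram of log current for each.

For each map, calculate your mean plus three standard deviations from the settled currents on flat support alone, keeping at least a droplet width from wrinkles and rims. The active fraction is the number of aperture pixels above that cutoff divided by all properly wetted aperture pixels.

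Evidence for this route is limited, so check that your high outside pixels really follow ridges to an aperture. If they don't, look for leakage or damage.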